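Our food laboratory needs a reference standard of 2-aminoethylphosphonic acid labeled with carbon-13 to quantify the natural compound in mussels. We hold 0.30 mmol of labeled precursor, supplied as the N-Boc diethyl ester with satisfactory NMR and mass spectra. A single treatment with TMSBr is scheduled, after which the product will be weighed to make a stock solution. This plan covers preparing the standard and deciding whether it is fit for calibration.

The Boc group and ethyl esters will come off in the same vessel, exposing a primary amine to released ethyl bromide. Room temperature and the absence of base do not reliably prevent alkylation. Any N-ethyl product would probably survive desalting and be weighed as standard, inflating the concentrations reported for mussels.

To capture ethyl bromide during the reaction, the dry acetonitrile mixture will contain both 3-mercaptopropyl silica and triethylamine before TMSBr is added. The full batch calls for 1.2 mmol each of thiol and base, followed by 2.4 mmol of TMSBr at 0 °C under nitrogen. Once deprotection at room temperature is complete, we will filter, evaporate, hydrolyze in aqueous methanol, recover product from the silica with the same solvent, and desalt by ion exchange.

The precedent covers only piperidines, so one tenth of the material will go first, with reagents scaled accordingly. Acceptance requires no LC-MS peak 28 units above the labeled target and no N-ethyl or O-ethyl proton signals after desalting. A lone phosphorus resonance will not suffice.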